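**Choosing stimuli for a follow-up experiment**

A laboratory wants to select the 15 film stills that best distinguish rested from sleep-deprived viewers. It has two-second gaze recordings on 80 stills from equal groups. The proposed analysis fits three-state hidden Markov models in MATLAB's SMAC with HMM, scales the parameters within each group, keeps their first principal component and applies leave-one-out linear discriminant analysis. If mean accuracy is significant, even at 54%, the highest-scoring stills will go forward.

A shortlist drawn from one run would treat a possibly lucky fit as proof that gaze separates the groups. In this pipeline, changing the random seed moves mean accuracy by a few percentage points and changes whether a weak result is significant. Shuffling labels cannot show this, since it refits no gaze model.

Establish the effect before ranking anything. Scale both groups together, because separate scaling leaks the labels, and learn the scaling, component and classifier from training data alone. Refit every model under 10 seeds chosen beforehand. Cross-validate each set with the true labels and the same 2,000 shuffles of labels among viewers. If shuffled accuracy sits well above 50%, inspect preprocessing, cut features where possible and rerun. How much variation survives the scaling correction is unsettled, so measure it from these runs.

Select stills if the verdicts agree on an effect and the spread is small beside the margin over chance. Otherwise, inspect stills scoring far below chance. Always report each seed's accuracy, shuffled accuracy and p value. If significance flips, call the effect fragile and postpone the shortlist.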